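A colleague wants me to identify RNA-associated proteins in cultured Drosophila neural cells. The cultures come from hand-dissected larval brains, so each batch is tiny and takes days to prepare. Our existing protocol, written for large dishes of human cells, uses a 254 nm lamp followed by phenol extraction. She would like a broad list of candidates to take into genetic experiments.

Copying the lamp step would probably waste her dissections. Ultraviolet light seems to secure only a minority of the proteins on each transcript, which matters greatly when there is so little to begin with. Low-dose formaldehyde captures much more, so it is my first choice for building the list.

The treatment I want is 0.1% in PBS, at room temperature, for 10 minutes, ended by a 5-minute quench with 125 mM glycine. I will enrich the interphase over three phenol separations, remove its RNA with RNase A/T1, and recover the liberated proteins from the organic side of a fourth.

I cannot assume this transfers to flies, because the evidence comes from one human line and a few proteins. I will rehearse on plentiful S2 cells, then check one neural batch. Equal portions of formaldehyde, UV, untreated and RNase-free preparations will show the gain, whether a known fly binder needs RNase, and whether histone H3 and actin are excluded. I will not raise the dose, since purity with stronger fixation is unproven.

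Her favorite candidates will still need UV confirmation before we call them direct binders.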